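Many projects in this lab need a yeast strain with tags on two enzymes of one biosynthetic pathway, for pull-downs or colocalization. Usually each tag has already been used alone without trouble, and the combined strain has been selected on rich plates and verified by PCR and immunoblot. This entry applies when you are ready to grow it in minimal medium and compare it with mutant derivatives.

1. Treat the combination as untested, whatever the known contacts suggest. C-terminal tags on Arg2 and Arg5,6 are tolerated singly but can jointly cause arginine auxotrophy, although precursor cleavage should leave no tag on the kinase that Arg2 binds.
2. Gather untagged, single-tagged and double-tagged versions of every genotype, because tolerance does not transfer. Loss of SAM5 can rescue that pair while making tagged Arg7 with tagged Arg5,6 fail.
3. Wash the cells to remove carried-over nutrients. Spot tenfold dilutions from OD 0.5 on rich medium, minimal medium, and minimal medium plus the pathway's product. A failure confined to the double and rescued by the product implicates the pair in that pathway.
4. Check independent isolates, because a stray mutation could look the same.
5. Count liquid doublings as log2(final OD / starting OD), then redilute, since stored nutrients may fund one or two.
6. Retag and retest failing pairs, or use the singles separately, because feeding the product repairs nothing.

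Many pairs pass. The arginine example rests on plate growth in one background, so let your own plates decide.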